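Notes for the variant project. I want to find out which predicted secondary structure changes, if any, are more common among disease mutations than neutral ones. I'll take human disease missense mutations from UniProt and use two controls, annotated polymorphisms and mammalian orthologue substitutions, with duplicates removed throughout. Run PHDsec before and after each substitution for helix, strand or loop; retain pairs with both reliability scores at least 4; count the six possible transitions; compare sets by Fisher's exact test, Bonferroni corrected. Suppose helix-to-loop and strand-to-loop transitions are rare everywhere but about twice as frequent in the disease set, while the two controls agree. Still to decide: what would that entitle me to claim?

PHDsec was developed on natural, mostly globular proteins and draws much of its accuracy from family alignments. It learned which structure usually accompanies a sequence pattern, without being trained on the effects of point mutations. A real mutant may keep its helix through tertiary contacts, or unfold altogether. This limits structural interpretation, but the stated question concerns predicted changes, and all three sets receive the same treatment. Insensitivity to single substitutions and the reliability filter explain why transitions are rare, while the filter also removes marginal flips.

Disease mutations may also start in helices and strands more often. Explaining the whole result would require about twice the control share of such sites, whereas a more modest excess is likely. Expressing rates per starting helix or strand residue will show its contribution.

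Provided the corrected tests are significant, the supported claim is that confidently predicted helix-to-loop and strand-to-loop changes are uncommon but about twice as frequent among disease mutations as in either neutral set. Agreement between the controls strengthens that association, which is consistent with more structure-breaking substitutions, such as those introducing proline. It does not establish that individual mutants actually adopt loops, or that this mechanism explains most disease mutations.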